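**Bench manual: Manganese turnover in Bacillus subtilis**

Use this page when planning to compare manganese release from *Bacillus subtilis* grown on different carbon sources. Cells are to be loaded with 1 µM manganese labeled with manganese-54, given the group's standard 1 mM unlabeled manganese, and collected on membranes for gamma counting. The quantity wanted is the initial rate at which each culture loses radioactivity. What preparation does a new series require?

Check the chase first, since the biggest excess need not release label fastest. With zinc, zinc-replete *Cupriavidus metallidurans* lacking its resistance plasmids loses tracer in buffer at an initial net rate around 40% lower under 1 mM than under 0.1 mM. Whether manganese does this in *Bacillus* is not established.

1. **Prepare one loaded culture and count a starting sample.** This keeps differences in loading out of the comparison.
2. **Chase half with 1 mM manganese and half with 0.1 mM.** The tenfold reduction lessens the metal dose while leaving a hundredfold excess over tracer. A dose too close to the tracer may barely chase.
3. **Sample both on the same schedule.** Divide counts by the starting value to compare retained fractions over time.
4. **Write the dose beside each slope.** These are net rates, and slower label loss alone does not demonstrate less total export.
5. **Choose the chase for the series.** Should the 1 mM half consistently retain more label, make 0.1 mM the first dose you try for the carbon-source comparison.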